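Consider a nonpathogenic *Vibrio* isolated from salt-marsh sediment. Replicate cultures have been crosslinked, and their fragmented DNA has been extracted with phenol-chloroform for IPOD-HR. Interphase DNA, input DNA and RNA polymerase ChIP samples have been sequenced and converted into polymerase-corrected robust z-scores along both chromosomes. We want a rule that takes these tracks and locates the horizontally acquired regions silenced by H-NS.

Call sustained domains of both signs, and accept negative ones only if they are present before polymerase subtraction. This rule follows from how the score arises.

At each position, the experiment first gives R = log2(interphase/input). R measures recovery, which depends on where a protein-DNA complex goes during extraction. Complexes that collect at the interphase raise R, whereas those depleted from it lower R. Partitioning into another phase is the probable, but unproven, explanation for depletion. Binding can thus occupy either tail, and no upper-tail cutoff captures the lower one.

Silencers cover long tracts, so we smooth the z-scores over 256 bp and 512 bp. As a conventional start, let T be the 256 bp track's 90th percentile, or its 75th for loose calls. We seed where the 512 bp track's median across at least 1,024 bp exceeds T, then extend until the median fails or the signal crosses zero. By symmetry, we replace z with −z, recompute T and obtain a second class.

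The corrected score is essentially a rescaled R − P, where P is the estimated polymerase contribution. A trough can therefore reflect either low R or large P. Only the former is depletion, so R itself must dip. Silencing further implies low polymerase occupancy. A trustworthy ratio requires concordant replicates and adequate unique input, which makes poorly mapped repeats missing data.

Nothing so far identifies the protein. Before any composition filter, we compare each class with the remaining genome for AT content, mobile elements and known binding sites, permuting intervals with their lengths preserved. In *V. cholerae*, negative domains are AT-rich and overlap H-NS, whereas positive ones are GC-richer and enriched for metabolism. We therefore favor the negative class while keeping both.

That precedent relies largely on another strain's ChIP-seq, so our calls need binding or deletion support. Deleting *hns* should lift the troughs it causes and, more tellingly, increase transcription within at least some wild-type domains.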